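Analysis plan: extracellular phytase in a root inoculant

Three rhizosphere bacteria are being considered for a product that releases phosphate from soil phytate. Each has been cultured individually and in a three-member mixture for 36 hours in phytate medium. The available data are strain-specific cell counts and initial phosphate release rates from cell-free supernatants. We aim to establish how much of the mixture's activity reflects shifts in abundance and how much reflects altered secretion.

Expected activity will come from a density calibration for each strain. We will not assume constant output per cell, because any plateau in accumulated enzyme would make population gains resemble suppression and losses resemble stimulation.

After verifying that rates add in pooled supernatants, allowing for dilution, we will culture all three strains separately to final densities bracketing their individual and mixture counts. Starting phytate and the 36-hour harvest will remain fixed. Nonadditive rates will rule out this analysis.

Activity will be fitted against density n as V(n) = un/(K + n), with maximum u and half-saturation density K. Support for this shape comes from a narrow set of starch degraders, so we will also test a proportional model.

The curves summed at mixture counts will define P, and those summed at individual-culture counts will define S. The measured monoculture total will serve as both a check on S and a benchmark prediction.

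Given observed activity O, we will report the abundance effect, P − S, and the apparent secretion effect, O − P, with fitting and counting uncertainty. The latter includes calibration error and cannot prove regulation.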